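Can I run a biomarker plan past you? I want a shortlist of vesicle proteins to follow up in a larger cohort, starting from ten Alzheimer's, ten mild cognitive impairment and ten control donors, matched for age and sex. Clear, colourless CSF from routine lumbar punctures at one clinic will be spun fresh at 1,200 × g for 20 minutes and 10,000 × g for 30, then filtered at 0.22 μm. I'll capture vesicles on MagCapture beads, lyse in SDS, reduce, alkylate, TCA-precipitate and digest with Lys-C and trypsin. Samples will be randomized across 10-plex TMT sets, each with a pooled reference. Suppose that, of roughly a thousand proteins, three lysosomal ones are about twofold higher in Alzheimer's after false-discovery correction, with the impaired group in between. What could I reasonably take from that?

If I imagine these three proteins failing in the larger cohort, despite tidy reference channels and balanced TMT sets, I have to look upstream of labelling, at something those controls would faithfully preserve.

Blood from the puncture is my first candidate, because clear CSF can still hide a few hundred red cells per microlitre. That is roughly one part blood in ten thousand, adding on the order of one percent to total soluble protein. Spinning fresh removes cells before they lyse, the harder spin and filter remove platelets and debris, and affinity capture leaves most plasma protein behind. Some blood vesicles could survive, but they would have to double three lysosomal proteins preferentially in Alzheimer's donors, with an intermediate contribution in the impaired group. With one clinic and clear samples, I think that is unlikely. Sporadic contamination would more probably add scatter, and I could check haemoglobin, fibrinogen and platelet proteins in the existing data.

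My other candidate is recovery. MagCapture selects phosphatidylserine-bearing material, so more captured vesicles, or uneven precipitation, could raise a protein's signal. But a general yield difference would move hundreds of proteins together and largely disappear on normalization. It would hardly single out three of a thousand. I would just confirm that the three stand out against vesicle markers such as CD9 and CD81.

I would take the result as a credible shortlist of three proteins enriched in this CSF vesicle fraction in Alzheimer's, and carry them into the larger cohort with a targeted assay. The intermediate group is encouraging, although it does not show progression within individuals, and twofold may shrink on retesting because these were the strongest hits in a small screen. Diagnostic performance and disease specificity are questions for that follow-up, and the plan is sound for choosing its candidates.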